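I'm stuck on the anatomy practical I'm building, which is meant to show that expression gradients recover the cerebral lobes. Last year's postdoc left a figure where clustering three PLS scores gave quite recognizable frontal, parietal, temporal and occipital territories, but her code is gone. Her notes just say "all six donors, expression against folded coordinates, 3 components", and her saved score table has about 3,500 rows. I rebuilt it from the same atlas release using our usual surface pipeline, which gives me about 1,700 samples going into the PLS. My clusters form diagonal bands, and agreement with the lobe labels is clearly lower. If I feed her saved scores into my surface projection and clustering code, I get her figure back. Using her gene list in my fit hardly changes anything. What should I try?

She almost certainly fitted the whole brain. The Allen atlas has about 3,700 samples, so her 3,500 suggests light filtering, while your 1,700 matches cortex alone. Cortical expression is fairly uniform, so including subcortex, brainstem and cerebellum can help PLS find broad axes that follow the lobes more closely. Your checks already point to the fit.

- Confirm by matching her sample IDs, if saved, to structure labels.
- Bypass the cortical mask, normalize within donor across all samples, and fit three components against MNI coordinates. Normalizing each structure separately would erase the contrasts you need. "Folded" probably means absolute x, mirroring the hemispheres.
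- Only then select cortical scores, project and cluster.

Correlate your scores with hers on shared samples, allowing for sign flips and reordering. If they still differ, vary coordinate scaling, then donor normalization. Meanwhile, her saved scores will run the practical. Have students cluster coordinates alone too, to see what expression adds.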